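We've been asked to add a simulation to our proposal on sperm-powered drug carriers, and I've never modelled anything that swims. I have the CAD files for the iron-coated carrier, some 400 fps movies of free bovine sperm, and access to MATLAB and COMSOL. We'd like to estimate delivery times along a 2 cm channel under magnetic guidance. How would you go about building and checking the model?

I'd model each carrier in MATLAB as a self-propelled particle whose heading turns towards the field. Resolving the beating tail is a project in itself, and you don't need it for delivery times. Start with length divided by speed: at an assumed 20 to 50 µm/s, 2 cm takes about 7 to 17 minutes. The simulation adds the spread and the fraction that arrive.

- Track 50 to 100 cells from your movies, averaging over the beat to get progressive speed, path curvature and heading persistence. Persistence needs tracks lasting several seconds.
- Import the CAD into COMSOL and use Creeping Flow to get translational and rotational drag, both in open fluid and near a wall. Use your medium's viscosity at 37 °C.
- Estimate loaded speed without a field as free speed multiplied by sperm drag divided by combined sperm and carrier drag, using resistive force theory for the tail. Reduce this by a provisional 30 to 50%, since the carrier can also slow the beat, depending on how it holds the head.
- Let the field affect speed too. For a cap on the head in watery medium at a static 5 to 10 mT, try 1.6 times that reduced speed, with no gain as the pessimistic case. Restraining the head's yaw probably changes the tail's waveform, which a drag or fixed-beat model would miss.
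- Estimate magnetic torque from the coating's volume and shape. A uniform field steers without pulling. Thin iron films oxidize, so vary the magnetic moment over a tenfold range unless you can measure it.
- Simulate about 1,000 swimmers with sampled speeds, heading noise, walls, any background flow and a rate of sticking or stopping. Keep the time step below a tenth of the alignment time.

Check COMSOL against Stokes drag on a sphere, refining the mesh and enlarging the domain until they agree within a few percent. The MATLAB model should return length divided by speed under perfect alignment, and with no field or load it should reproduce tracks you withheld from fitting. Then compare loaded speeds with published sperm-driven microtube results or, better, ten of your own carriers. Film yours with the field off and on, since both speed corrections may differ for your design, and use field-on progress along the channel for delivery times.

For the proposal, show the fraction delivered against time for pessimistic, central and optimistic cases. Guided speed and sticking will probably dominate, so measure those first. Include any counterflow, because even tens of micrometres per second could cancel progress.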